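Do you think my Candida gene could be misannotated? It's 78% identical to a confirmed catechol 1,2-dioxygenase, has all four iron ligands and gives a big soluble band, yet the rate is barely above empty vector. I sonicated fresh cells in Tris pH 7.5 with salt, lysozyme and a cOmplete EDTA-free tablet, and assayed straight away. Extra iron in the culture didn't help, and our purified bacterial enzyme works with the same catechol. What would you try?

Misannotation is unlikely at 78% identity. Suspect the tablet first: cOmplete, even EDTA-free, can almost abolish yeast catechol 1,2-dioxygenase activity. Yours may differ, so lyse fresh cells with and without it and assay promptly, unfrozen, since storage can also destroy activity. If activity appears without the cocktail and falls when you add it back, you have your cause. Spiking your bacterial enzyme into the lysate can reveal inhibition but cannot exclude it, as it may be less sensitive.

If omitting the tablet doesn't help:

1. Check the codons. Many Candida species, including C. albicans and C. tropicalis, read CTG as serine, whereas E. coli inserts leucine, which can give soluble but inactive protein. If that fits your species and host, translate the insert with NCBI tables 1 and 12. Differences at conserved serines are especially suspicious. Change every in-frame CTG to a standard serine codon, or order a gene based on the table 12 translation. If yours was already optimised, check which translation was used.
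2. Check the construct. Sequence the whole insert and align it with the confirmed enzyme, looking for a mutation, wrong start or retained intron. If it is sound, move or cleave the tag, since the N-terminal region helps these enzymes dimerise.
3. Consider poor folding or iron loading, which extra iron in the medium doesn't exclude. Express at 18°C, purify, incubate with a slight excess of ferrous salt in air, and desalt.

If the protein remains inactive, try hydroxyquinol and substituted catechols before questioning the annotation.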